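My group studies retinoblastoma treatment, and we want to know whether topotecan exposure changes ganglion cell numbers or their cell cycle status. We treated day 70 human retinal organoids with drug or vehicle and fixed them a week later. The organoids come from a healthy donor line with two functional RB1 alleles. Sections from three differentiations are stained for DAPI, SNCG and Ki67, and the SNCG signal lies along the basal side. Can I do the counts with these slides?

Yes, those slides are suitable. SNCG counts become misleading in RB1-deficient human organoids and retinoblastoma, where tumor-like cone precursors divide and express ganglion markers. That material needs a cone marker read in each counted cell. Your organoids have functional RB1, so they lack that tumor-like population, and the ordinary pairing of SNCG with Ki67 is appropriate.

1. Code the slides so that the scorer does not know the treatment. Choose sections at regular intervals through each organoid, spaced widely enough to avoid counting a cell twice.
2. Image both groups with the same settings. Set thresholds using vehicle sections and a control without primary antibody, and keep them fixed. Dividing progenitors provide an internal positive control for Ki67.
3. Collect z-stacks across the full thickness of the retinal tissue. Count a ganglion cell when SNCG-positive cytoplasm surrounds an intact nucleus, and ignore isolated processes. Record condensed or fragmented nuclei separately.
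4. Score Ki67 in that same nucleus, checking through the stack that the signal does not belong to an overlapping neighbor.
5. Calculate the cycling fraction as cells positive for both SNCG and Ki67 divided by all SNCG-positive cells. Expect it to be near zero in vehicle controls, because normal ganglion cells have left the cell cycle.
6. Report ganglion cell counts for each organoid together with the area sampled and the organoid's size. Topotecan can kill dividing progenitors, which could raise the ganglion percentage without adding any ganglion cells.
7. Compare drug with vehicle using one value per organoid, and account for differentiation batch and any shared treatment wells. Show the size of the difference with its confidence interval.

Keep the comparisons matched for age, since organoids naturally lose ganglion cells during extended culture. You can then interpret a consistent difference as an effect of treatment on the SNCG-positive ganglion population.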